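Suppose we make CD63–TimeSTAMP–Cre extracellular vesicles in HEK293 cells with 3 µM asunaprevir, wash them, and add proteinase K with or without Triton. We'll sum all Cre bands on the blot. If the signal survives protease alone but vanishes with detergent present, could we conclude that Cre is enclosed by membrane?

Your self-cleaving linker is inhibited during packaging, and a block like that can outlast the wash. Indeed, these vesicles remain nearly all uncleaved even after days of warming, for unknown reasons, which is why anyone needing free Cre should produce them without asunaprevir.

To mislead you, though, that would have to affect what you're scoring. You are asking about location, and counting both forms of Cre. An intact bilayer shields internal Cre whether it is anchored or loose, and detergent exposes either.

So yes, that result would support enclosure. Keep the drug as planned, digest equal particle numbers alongside an undigested sample, and report the protected share of total Cre.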